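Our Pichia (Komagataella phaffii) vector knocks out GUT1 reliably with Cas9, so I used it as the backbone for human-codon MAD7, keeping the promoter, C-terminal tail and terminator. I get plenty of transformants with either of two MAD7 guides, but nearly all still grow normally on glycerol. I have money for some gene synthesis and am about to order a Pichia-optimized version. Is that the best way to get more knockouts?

Change that tail first. If it holds the SV40 nuclear localization signal, substituting a single copy of the signal from Pichia's own Set7 can turn occasional knockouts into half the plate or more. Pichia codon optimization may instead leave you with few transformants and no edits.

Spend the money on two or three different human-codon genes, and give each SV40 or Set7 at its C terminus, because signal and coding sequence interact. Using one guide throughout, score 40–70 random colonies per construct on glycerol and record yields. Set7's advantage rests on one locus, so check your winner elsewhere.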